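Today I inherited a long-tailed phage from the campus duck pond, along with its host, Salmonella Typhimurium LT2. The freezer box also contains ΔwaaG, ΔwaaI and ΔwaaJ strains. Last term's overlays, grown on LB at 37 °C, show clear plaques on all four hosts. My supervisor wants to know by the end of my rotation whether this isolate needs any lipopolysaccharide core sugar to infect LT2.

What else changed in those three mutants? They all lost O-antigen. A porin such as OmpC might now be reachable, letting the pond phage bypass a sugar that it cannot do without on LT2. That behaviour has little documentation, but these overlays cannot exclude it.

My priority is therefore LT2 ΔwaaB, which should lack Gal II and remain smooth. I won't trust it until its silver-stained ladder looks like the parent's. I also need a waaB complementing plasmid and a ΔwaaL strain.

All seven strains get titred, with LT2 as the denominator for smooth hosts and ΔwaaL for the truncations. All seven also get an adsorption assay, however good their plaques. I'll try one phage per hundred cells, spin after 20 minutes, and subtract the ratio of supernatant titre to cell-free titre from one.

A resistant ΔwaaB rescued by the plasmid would establish the Gal II requirement. A sensitive one would leave the main chain an open question. To test my porin guess, I'll delete ompC from both LT2 and ΔwaaL.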